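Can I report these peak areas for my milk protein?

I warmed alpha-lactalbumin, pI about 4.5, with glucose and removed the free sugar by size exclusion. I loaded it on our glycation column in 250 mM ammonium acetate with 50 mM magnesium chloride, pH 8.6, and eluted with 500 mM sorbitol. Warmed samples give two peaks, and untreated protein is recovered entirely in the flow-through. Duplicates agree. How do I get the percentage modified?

Yes, use the ordinary calculation. With blank-corrected 280 nm areas, apparent percent glycation is 100 × bound / (bound + flow-through).

On boronate columns, that much salt and magnesium can retain unglycated acidic protein and exaggerate the result. The sign is a sizeable bound peak in the unstressed control, which would call for dropping magnesium and reducing ammonium acetate toward 100 mM. Your untreated protein passes straight through, so your buffer is not causing that adsorption. Your sorbitol also exceeds the roughly 400 mM expected for full elution. Keep your conditions and report the control alongside the samples.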